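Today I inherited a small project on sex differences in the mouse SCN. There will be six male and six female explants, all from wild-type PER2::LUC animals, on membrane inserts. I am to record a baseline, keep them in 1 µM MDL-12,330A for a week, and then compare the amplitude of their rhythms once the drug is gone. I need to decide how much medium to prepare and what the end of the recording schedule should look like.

The natural plan is to wash once and measure the cycles that follow. When would that mislead me? Bmal1−/− explants usually need a second washout to restart after chronic MDL-12,330A, going by qualitative observations. My animals are all wild-type, though, and wild-type SCN rhythms return immediately on washout, so there is no delay for either extra rinsing or extra waiting to overcome. I will prepare medium for one washout, lift each membrane into a fresh, drug-free dish, and compare male and female amplitudes relative to their own baselines.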